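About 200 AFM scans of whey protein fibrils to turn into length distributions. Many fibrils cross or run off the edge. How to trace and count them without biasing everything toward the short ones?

Use semi-automatic tracing in FiberApp, follow fibrils through crossings, and correct statistically for the edges. Simply discarding crossed or truncated fibrils favours short ones, because long ones do both more often.

Flatten the scans consistently and fix a minimum length, around five to ten pixels. At each crossing, follow the branch that preserves direction and height. Overlaps usually stand taller, which helps distinguish them from ends. Flag ambiguous cases, and exclude hopelessly tangled scans whole using a preset coverage limit.

For the distribution, measure every fibril lying completely inside the image and apply the Miles-Lantuéjoul correction. In a scan of width W and height H, a fibril spanning x horizontally and y vertically gets weight WH/[(W − x)(H − y)]. This compensates for its lower chance of fitting. Record the fraction touching an edge too. If many span more than about half the frame, the weights become unstable and you need larger or stitched scans, since weighting cannot recover fibrils that never fit.

Try ten varied scans first, checking against hand tracing in Fiji, then process the rest with sample names hidden. Save the coordinates so you can reweight without retracing. Aim for several hundred fibrils per condition, report number-average and length-weighted means, and bootstrap by scan within each preparation for uncertainty.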